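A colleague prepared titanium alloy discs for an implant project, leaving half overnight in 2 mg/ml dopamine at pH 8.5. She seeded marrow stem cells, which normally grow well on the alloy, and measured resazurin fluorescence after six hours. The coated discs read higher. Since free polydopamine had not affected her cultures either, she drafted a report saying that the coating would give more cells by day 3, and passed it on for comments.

The day 3 prediction probably points the wrong way. Six hours mainly measures attachment. On a surface that already supports growth, a substantial layer of polydopamine alone also slows division, so the signal tends to lead for roughly 12 hours and lag over 24–72 hours. The cells still multiply, but fewer accumulate. Her test of free material cannot reveal this, because the effect requires contact with the coating.

She should repeat the work as follows.

1. Compare bare and polydopamine-only discs. Keep any collagen-grafted discs separate, since collagen can raise the signal. Serum is no substitute for it.
2. Include lower dopamine concentrations and shorter coating times, which may have no detectable effect.
3. Read at 6, 24, 48 and 72 hours, dividing by the bare-disc value at each time. This matters most, because it locates the crossover. Seed no more densely than about 4,000 cells per well of a 96-well plate, scaled to disc area.
4. Estimate cell number from DNA and divide blank-corrected fluorescence by it. A lower total with an unchanged ratio indicates fewer, equally active cells.
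5. Confirm slower division with EdU or Ki67. During exponential growth, doubling time equals elapsed time × ln 2 / ln(final count / initial count).
6. Measure adhesion independently, as the fraction of cells retained after inverted centrifugation of secured discs at 900 g for 10–15 minutes.
7. Expose resazurin and its product, resorufin, to cell-free coated discs to detect interference. Retain the free-particle control, and repeat the comparison with an ATP assay.

A lower late reading would not by itself establish cytotoxicity. The evidence for the decrease comes from one laboratory, and results elsewhere are mixed, so she should confirm its direction and size in a pilot. On a material where cells barely attach, better attachment could still yield a net gain.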